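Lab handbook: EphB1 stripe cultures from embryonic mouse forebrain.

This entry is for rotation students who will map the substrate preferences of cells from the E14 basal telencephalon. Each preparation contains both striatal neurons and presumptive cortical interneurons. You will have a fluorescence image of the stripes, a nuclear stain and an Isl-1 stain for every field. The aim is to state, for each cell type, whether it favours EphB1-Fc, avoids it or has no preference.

1. **Make two coatings.** Precluster 10 µg/mL EphB1-Fc with 30 µg/mL fluorescent anti-human IgG, and 50 µg/mL with 80 µg/mL. This step matters most. Interneurons avoid both, but striatal neurons are evenly distributed on the first and accumulate on the second. Seeing repulsion therefore does not show that a dose is adequate for every cell.

2. **Change protein and antibody together.** Their individual contributions are unknown. Treat the higher mix as a working recipe, since it has not been shown to be a minimum or an optimum.

3. **Pair each coating with its own Fc-only stripes.** Match molarity and antibody, so that an effect of the heavier coating itself can be recognised.

4. **Culture all conditions in parallel.** Coat for 30 minutes at 37°C, add the laminin and poly-L-lysine overlay, plate 750 cells/mm² and fix two days later. Parallel handling keeps the doses comparable.

5. **Keep two tallies.** Isl-1-positive cells are striatal, and negative cells are presumptive interneurons. Opposite preferences can cancel in a single total.

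6. **Allow for area.** Compare each population's fraction on stripes with the fraction of the field that the stripes cover, because that is the share expected by chance.

7. **Follow up an even spread.** If it persists on both coatings, write "no preference at these doses" and compare Src phosphorylated at tyrosine 418 on and off stripes. Position alone cannot establish unresponsiveness.

8. **Test motility before writing "stop signal".** Measure explant outgrowth by cell type with 5 µg/mL soluble EphB1-Fc against Fc alone. Shorter distances demonstrate reduced migration, but do not explain the gathering on stripes, which might reflect adhesion.

9. **Choose the coating.** A shift on the Fc controls should make you suspect an artefact. When they remain even and a preference emerges only at the higher dose, continue with the higher dose.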